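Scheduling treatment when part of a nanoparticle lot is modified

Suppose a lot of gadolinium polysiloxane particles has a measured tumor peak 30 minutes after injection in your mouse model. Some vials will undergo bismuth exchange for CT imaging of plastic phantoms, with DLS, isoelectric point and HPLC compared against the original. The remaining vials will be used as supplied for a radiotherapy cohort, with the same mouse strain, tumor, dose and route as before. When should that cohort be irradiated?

Match the interval to the material that actually enters the mice. Here that is the original lot, used as supplied, and its tumor peak is already measured under the same conditions.

Timing becomes a problem when animals receive a modified or reprocessed particle on its parent's schedule. A metal-exchanged polysiloxane can retain the parent's DLS size, isoelectric point and HPLC retention while spending longer in mouse blood and about a day in tumor, compared with hours for the parent. A formulation like that needs its own blood and tumor measurements before an interval is chosen.

In this plan, the exchanged material goes only into phantoms. Whatever the exchange does to size, protein binding or breakdown, it cannot affect particles in vials that never undergo it. The existing uptake data therefore describe exactly what the cohort will receive, and irradiating at peak uptake is the right approach for this rapidly cleared particle. Inject the usual dose and irradiate 30 minutes later.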